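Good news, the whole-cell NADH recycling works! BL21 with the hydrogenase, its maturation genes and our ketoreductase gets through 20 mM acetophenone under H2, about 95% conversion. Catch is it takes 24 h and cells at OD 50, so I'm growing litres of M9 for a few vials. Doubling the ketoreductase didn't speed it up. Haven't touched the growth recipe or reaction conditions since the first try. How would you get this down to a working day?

My best bet is that much of your hydrogenase has no nickel in it. Standard M9 supplies neither nickel nor iron, and BL21 takes up nickel poorly. Since extra ketoreductase did nothing, I'd work on NADH supply in this order.

1. Add metals during growth. Start with 1 µM NiCl2 and 100 µM ferric ammonium citrate before induction, then express overnight at 18 to 25 °C so maturation can keep up. With HypA and HypB present, that can be enough for the Cupriavidus soluble enzyme in M9 autoinduction, and more can lower activity. The best dose varies between labs and systems, so compare 0, 1, 5, 25 and 100 µM nickel in 50 mL cultures, all with iron. If you already add both, also try gentler induction, such as lactose autoinduction for 36 to 40 hours at 22 to 25 °C.

2. Improve hydrogen delivery. Only about 0.8 mM dissolves, and each millilitre of reaction consumes about 0.5 mL of gas. Fill vials no more than a fifth full, purge thoroughly, keep H2 connected and shake hard. Try 2 to 3 bar if you have a rated vessel.

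3. Top up the cofactor. Resting cells can lose their NAD pool, so try 0.5 to 1 mM NAD+ with cells permeabilised by one freeze and thaw. Use 100 mM potassium phosphate at pH 7.5 and 30 °C, as some soluble hydrogenases are inhibited by sodium.

4. Ease the substrate load. Acetophenone at 20 mM can stress cells, so if the reaction starts quickly and then tails off, feed it in four 5 mM portions.

To tell these apart, run your current cells at OD 25 and 50, plus an OD 50 vial with harder shaking and one permeabilised with NAD+. Sample at 1, 2, 4 and 8 hours, since the reaction may already finish well before 24. A rate that follows shaking means gas transfer, while one that follows cell density and ignores NAD+ points to the hydrogenase. Include a nitrogen control, because stored carbon can also supply NADH.

You only need about a threefold gain, which metals alone could deliver. If they don't, co-express a nickel permease such as HoxN1, which can help where extra nickel doesn't, and recheck the dose. Or use metal-supplemented TB or fed-batch growth to get several times more cells per litre.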